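What happens when a baseline is declared instead of measured? Scoring a rat's satiety as waiting time divided by meal size presumes an empty gut and no baseline wait. Any delay from those sources gets credited to the meal, so small meals look unduly satisfying.

Likewise, a frost trial may presume that all untreated plants die, on the strength of a report that tested very few. Plants that would have lived anyway are then credited to the treatment. Both estimates inherit their baseline's error.

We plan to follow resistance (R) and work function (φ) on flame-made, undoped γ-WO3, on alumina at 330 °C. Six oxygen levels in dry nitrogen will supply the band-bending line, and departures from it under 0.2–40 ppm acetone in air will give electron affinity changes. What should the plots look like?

This plan also takes its reference on trust.

| Case | Presumed | Receives the error |
|---|---|---|
| Meals | No other delay | Satiety |
| Frost | No untreated survival | Protection |
| Sensor | Oxygen only bends bands | Affinity |

The analogy cannot supply the plots' shapes, which are facts about this oxide. Its oxygen plot can be non-monotonic, possibly through molecular adsorption, while acetone remains log-linear. A forced oxygen line then yields false affinity shifts, whose sign depends on the points chosen.

Plot R and φ separately against oxygen. Unless both rise reversibly, with ln R linear in φ, leave that series unfitted. Fit acetone alone to ln(R/R_air) = Δφ/(mkT), with kT = 52 meV, and interpret that slope. An m near one is consistent with depletion-controlled transport, though it doesn't prove constant affinity.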